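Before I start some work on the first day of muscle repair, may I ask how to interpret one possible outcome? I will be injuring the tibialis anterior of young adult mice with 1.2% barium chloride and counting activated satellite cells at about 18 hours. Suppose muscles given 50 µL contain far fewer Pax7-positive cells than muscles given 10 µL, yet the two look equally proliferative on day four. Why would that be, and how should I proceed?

You should expect exactly that. In this muscle the larger injection leaves far fewer detectable satellite cells at 18 hours, and proliferation converges by day four. The smaller one is not harmless either, as it takes the count down by around half. An injection that serves later endpoints well can thus leave you studying activation in a badly depleted pool.

The explanation is less settled. The cells have most likely died, but any that stayed alive and lost Pax7 would be missing from your count too. The extra fluid may be responsible, or the extra barium, since 50 µL carries five times the dose. Comparing those two injections cannot distinguish these causes. Hands-on experience also hints that the larger one delays division.

You can proceed without resolving the cause.

First, and most importantly, give each muscle 10 µL of 1.2% barium chloride in sterile demineralised water. You lower volume and dose at once, and more cells remain.

Second, keep delivery consistent, because the size of the loss varies with operator and technique. Process uninjured controls with each batch.

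Third, examine several levels along the muscle and mark out damaged and spared regions. Score them separately. Missed patches contribute cells that may never have been activated, so pooling can raise your count while diluting the response. If the injury is too patchy, see whether better needle placement fixes it before you use more fluid.

Fourth, present absolute numbers and Pax7-positive cells per fibre together with the activated percentage. Any timing you infer applies to the cells that remain.

If you extend the work to day two, do not presume the difference has vanished. You can reasonably use 50 µL for the cycling fraction on day four, but use 10 µL for all your first-day measurements.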